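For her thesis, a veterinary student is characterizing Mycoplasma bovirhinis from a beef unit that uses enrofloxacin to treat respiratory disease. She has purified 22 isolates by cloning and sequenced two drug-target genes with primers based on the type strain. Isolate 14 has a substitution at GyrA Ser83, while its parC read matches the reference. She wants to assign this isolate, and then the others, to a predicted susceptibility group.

**1. The usual reading takes wild-type parC to mean higher susceptibility, but it leaves a possible target unread. What is missing?**

She has not examined parC′, a divergent homolog that many field isolates carry in addition to parC. Her primers can report normal parC while overlooking a Ser80 substitution in ParC′.

**2. What should she do at the bench?**

She should identify parC′ in field genomes with tblastn (genetic code 4), then design a 450–550 bp amplicon across codons 67–87 (E. coli numbering). The primers' 3′ ends must distinguish the homologs. After confirming specificity by sequencing, she should obtain separate gyrA, parC and parC′ results for all 22 isolates.

**3. How will that decide the call for isolate 14?**

Given its GyrA change, a ParC′ Ser80 substitution would predict low susceptibility. If parC′ is wild type, or absent with working controls, she should predict higher susceptibility. Another substitution would require an MIC measurement. The rule reflects an association seen in Japan, so she should compare calls from both groups with measured MICs.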